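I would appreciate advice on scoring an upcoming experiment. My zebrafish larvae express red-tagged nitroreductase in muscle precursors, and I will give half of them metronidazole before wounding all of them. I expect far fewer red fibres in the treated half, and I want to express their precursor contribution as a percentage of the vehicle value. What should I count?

Red fibres in your treated larvae will have three origins: some are red beforehand, some gain lasting label from precursors, and some redden briefly when wounding follows ablation. That last group would push your percentage up by an unknown amount, and it has no counterpart in vehicle larvae. Follow identical somites in 3D, with unchanged settings, before the wound and at about two, 24 and 48 hours. Calculate your percentage from fibres that become lastingly red after the first few hours. Report the transient fibres separately, alongside the percentage you would get by including them.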